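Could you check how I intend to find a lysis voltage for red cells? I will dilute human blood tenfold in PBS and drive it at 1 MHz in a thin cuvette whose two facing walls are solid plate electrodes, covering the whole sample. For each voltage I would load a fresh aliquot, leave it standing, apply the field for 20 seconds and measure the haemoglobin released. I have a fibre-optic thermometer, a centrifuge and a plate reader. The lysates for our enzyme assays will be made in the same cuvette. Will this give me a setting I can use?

Yes, your standing samples are the right test.

Testing at rest can mislead with chips that carry saline over planar electrodes near 1 MHz. There, stationary red cells can settle on the electrode centres and survive although flowing cells lyse. That rests on only a passing observation, and the likely explanation is that cells are pushed away from the strong fields at the electrode edges. Your facing plates give a uniform field, so there are no such weak spots to shelter in. You will also make your real lysates at rest.

I would proceed as follows.

1. Prepare one suspension, and mix it gently before taking each aliquot so that every load has the same cell concentration.
2. Hold one aliquot in the cuvette for 20 seconds with the power off. This measures lysis from storage and handling.
3. Lyse another aliquot completely with detergent, keeping the final dilution the same, to define full release.
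4. Work upward through your voltages, with a fresh aliquot and the same starting temperature each time. Find the range in your own cuvette, because voltages from planar chips do not transfer.
5. Monitor temperature throughout. Saline heats under the field, and heat alone ruptures red cells at 55 °C. Stay well below that, and lower still if your enzymes require it.
6. Spin each sample and read the supernatant at 540 nm, diluting all samples equally into the linear range. The fraction lysed is (sample − power-off control) / (detergent control − power-off control).
7. Repeat the most promising settings with fresh aliquots.

If cells survive, count that as a real failure of the setting, and raise the voltage as far as temperature allows. Adopt the lowest voltage that repeatedly gives the release you need while keeping the sample cool.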